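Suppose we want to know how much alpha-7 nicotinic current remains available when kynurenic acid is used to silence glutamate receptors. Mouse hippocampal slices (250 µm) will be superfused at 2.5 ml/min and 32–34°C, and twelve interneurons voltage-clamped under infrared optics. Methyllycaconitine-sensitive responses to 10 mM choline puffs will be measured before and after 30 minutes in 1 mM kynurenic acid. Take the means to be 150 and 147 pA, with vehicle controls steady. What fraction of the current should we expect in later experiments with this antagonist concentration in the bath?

I start from 147 divided by 150, which is 98%, with steady vehicle controls making it unlikely that run-up is hiding a block. Kynurenic acid has a disputed reputation as an alpha-7 inhibitor, so I want to consider whether this design could miss real inhibition.

Could the drug have failed to reach the cells? Thirty minutes at 2.5 ml/min supplies 75 ml, many chamber volumes, and a small molecule should diffuse through a warm 250 µm slice within minutes. Cells visible under infrared optics are also fairly near the surface. Even a tenfold shortfall would leave 100 µM, above the low micromolar potency proposed for this effect, so poor access is not a convincing explanation.

Could the puff conceal a block? Choline at 10 mM is a strong stimulus, and a drug-free puff briefly dilutes the bath around the cell. But the proposed inhibition is noncompetitive, so extra agonist should not overcome it. Washout would have to remove virtually all the antagonist and reverse its effect before the rapidly desensitising current peaked. That might soften a block, but I doubt it could turn substantial inhibition at 1 mM into a 2% change.

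I would therefore expect essentially all of the alpha-7 current, about 98%, to remain available in later experiments using 1 mM kynurenic acid under these conditions. The 3 pA difference is too small to treat as real inhibition, and I would apply no correction for it.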